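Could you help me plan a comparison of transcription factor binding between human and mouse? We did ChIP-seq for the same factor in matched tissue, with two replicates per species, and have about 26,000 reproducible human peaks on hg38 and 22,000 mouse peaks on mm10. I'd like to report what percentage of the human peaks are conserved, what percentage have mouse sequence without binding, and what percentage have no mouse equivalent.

Your third percentage needs the most care. It is tempting to take it from liftOver's failures, but "Deleted" only means that those chains lack the region, and no threshold will bring it back. Pipelines anchor and filter matches differently, so you need a second alignment.

1. Download the hg38-to-mm10 chains and an independently built multispecies alignment, such as Ensembl EPO for mammals. Avoid one derived from the same chains, since it inherits their omissions. Convert coordinates wherever assembly versions differ.
2. Run liftOver on the human peaks with -minMatch=0.1.
3. Query those same peaks against EPO. Accept any peak with at least one base opposite a mouse base rather than a gap.
4. Treat a peak as alignable if either source places it. The non-alignable fraction is 1 − (A + B − C)/N, where A and B are the two sources' successes, C is their shared successes, and N is all your human peaks.
5. Call an alignable peak conserved if its mapped region overlaps a mouse peak. Otherwise, call it alignable but unbound.
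6. Tabulate peaks placed by both sources, each alone and neither. Do this even if the mapping rates match, because equal totals can hide different sets.
7. Confirm that shared placements agree, and examine flanking gene order for some rescued peaks, since combining sources also combines their errors. Repeat the comparison with a stricter aligned-base requirement.

Your third category may come out at around half of what liftOver alone suggests. That size is not well established, so take your figure from the table and don't simply divide by two. Comparisons of conserved with non-conserved binding will probably move much less.

In the paper, call the remainder "not alignable by either method." If you can only run liftOver, write "not mapped by liftOver" and say that it probably overestimates non-alignable sequence.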